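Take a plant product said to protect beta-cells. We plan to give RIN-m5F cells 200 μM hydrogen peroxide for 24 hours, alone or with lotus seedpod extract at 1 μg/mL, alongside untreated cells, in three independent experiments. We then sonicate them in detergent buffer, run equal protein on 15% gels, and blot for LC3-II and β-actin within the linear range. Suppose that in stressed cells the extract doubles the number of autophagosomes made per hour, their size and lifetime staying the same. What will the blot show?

The amount of LC3-II in a lysate mainly reflects how much autophagic membrane is present at harvest. That depends on how many autophagosomes form per hour, how much LC3-II each carries and how long each lasts. If formation doubles while size and lifetime stay the same, the standing pool doubles. Autophagosomes turn over in minutes to an hour or so, so 24 hours is ample for the pool to reach its new level.

The obvious worry is that LC3-II is itself destroyed in lysosomes, so faster turnover might hide the increase, or blocked clearance might mimic it. To cancel a doubling of formation, however, the lifetime would have to halve, and you have specified that it is unchanged. Total degradation does rise, but only because twice as many autophagosomes are passing through. The ambiguity matters when you work backwards from a band to an unknown mechanism, but it doesn't alter this prediction.

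I also wondered whether peroxide damage could distort the comparison, since these cells have weak antioxidant defences and the extract may change how many survive. Loading equal protein corrects for cell number. Dying cells, or LC3-II on membranes other than autophagosomes, could contribute a background that softens the ratio, but it would have to make up most of the band to conceal the change. Even if it were a quarter of the signal, you would still see about a 1.75-fold rise. Your detergent sonication and 15% gels are well suited to recovering LC3-II and separating it from LC3-I.

Expect a stronger LC3-II band, at about 14 to 16 kDa, with extract plus peroxide, roughly twice that with peroxide alone after normalising to β-actin. Your supposition doesn't fix where the untreated lane will fall. If you later want to demonstrate that increased formation is the cause, add paired wells with bafilomycin A1 for the last two hours or so, where the extract should also roughly double the additional LC3-II that accumulates.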